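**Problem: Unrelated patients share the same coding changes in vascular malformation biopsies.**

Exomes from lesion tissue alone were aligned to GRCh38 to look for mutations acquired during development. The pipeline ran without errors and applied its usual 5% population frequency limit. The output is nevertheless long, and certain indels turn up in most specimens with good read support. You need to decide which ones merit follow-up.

**Likely cause:** The frequency resource may have no entries for some common inherited alleles, allowing them through as though they were rare. Suspect an outdated release first.

**Check:** Look at the raw annotations for blanks, including blanks converted to zero. Run the same normalized calls against the installed and current releases, and calculate 100 × (new removed − old removed) / old removed. In tumor work, going from gnomAD v2.1.1 to v4.0 exomes can eliminate tens of percent more variants. Support for that figure is limited, so rely on your own result for these lesions.

**Remedy:** Use up-to-date frequencies for your patients' ancestry. Reject variants above 5% in any one of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a regional panel. Search another regional resource for anything that still recurs heavily.

**Before reporting:** Examine the rejected calls, including database quality flags and allele numbers, because broader filtering can lose true mutations. Label a survivor possibly inherited if over half its carriers show allele fractions of 40–60%. Genuine hotspots also recur, so confirm candidates against the patient's unaffected tissue.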